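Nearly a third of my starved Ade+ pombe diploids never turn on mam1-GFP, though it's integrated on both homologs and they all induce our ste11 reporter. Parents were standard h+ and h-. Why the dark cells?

My best bet is that the dark cells express only P information, a common problem in diploids from standard h+ and h- parents. The mam1 gene is M-specific and needs Mc from mat1-M as well as Ste11, so such a cell will induce ste11 normally but leave both GFP copies off. Switching at mat1 is the probable, though unproven, cause. Mitotic crossing over or gene conversion can also make mat1 homozygous, and Ade+ selection prevents none of this, because ade6 is on another chromosome. These derivatives also accumulate during propagation because they keep growing when their h+/h- siblings sporulate. Any M-only cells would still turn green, so your bright fraction may not be entirely h+/h- either.

The quickest informative test is to plate for single colonies, replica plate onto malt extract or SPA, and expose them to iodine after about three days at 25°C. Sporulating colonies stain dark, while stable homozygotes stay yellow. Check several yellow colonies by mat1-P and mat1-M PCR, and starve them to score GFP. Sorting dark and bright cells before plating makes the link more direct. Dark staining and both PCR bands can still hide a mixture, so add a P-specific map3 reporter in another color. My prediction is that the GFP-negative cells will express it.

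Check ploidy too, because the next possibility is Ade+ h+ haploids, arising from premature sporulation and recombination between the ade6 alleles, or carried over if that parent was Ade+. Haploids are smaller, paler on phloxine B and have half the DNA content. If the dark cells prove to be h+/h- diploids, check the reporter by PCR and compare native mam1 RNA in sorted populations, which separates reporter loss or silencing from weak induction.

For the next attempt, use nonswitching mat1-P H1Δ17 and mat1-M H1Δ17 parents, with natMX linked to one allele and hphMX to the other, and select for both. Even fresh standard diploids can be mixed, so if you keep yours, analyze only small cells expressing both reporters. Either way, pick fresh single colonies and confirm that each sporulates well. Freeze these immediately, and grow experimental cultures with few passages and without letting them saturate, since that triggers meiosis and enriches the nonsporulators. Plate a sample for iodine staining on the day of each experiment to track stable nonsporulators.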